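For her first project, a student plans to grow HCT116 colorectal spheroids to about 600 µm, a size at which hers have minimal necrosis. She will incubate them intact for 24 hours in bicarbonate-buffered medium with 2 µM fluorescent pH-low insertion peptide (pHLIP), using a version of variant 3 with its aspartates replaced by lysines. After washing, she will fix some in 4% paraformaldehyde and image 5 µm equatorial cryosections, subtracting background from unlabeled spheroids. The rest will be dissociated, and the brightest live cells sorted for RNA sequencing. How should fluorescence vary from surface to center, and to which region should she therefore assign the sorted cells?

The expected pattern depends on what this peptide can do. Ordinary variant 3 inserts into membranes when acidity protonates its aspartates, removing their negative charge. Lysines remain positively charged at both neutral and tumor pH, so the substitution removes that switch. She has essentially the kind of peptide used as a non-inserting control. Her spheroids may well have acidic centers, even in bicarbonate medium, but it will not report them.

Coming from the medium, the peptide meets the outer cells first. Being cationic and partly hydrophobic, it should bind their negatively charged surfaces and be endocytosed. Free diffusion over 300 µm would take far less than 24 hours, but binding and uptake along the way can slow penetration considerably. That favors a bright rim fading inward. If binding is weak or saturates, the profile could be flatter, and washing could leave little signal. Dead cells can trap such peptides, but minimal necrosis makes a bright core from that source unlikely.

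The two readouts then retain different material. Fixation should preserve much of the bound and internalized peptide in the sections, and subtracting unlabeled background removes autofluorescence while leaving nonspecific uptake intact. Dissociation, particularly with trypsin acting on a lysine-rich sequence, can strip surface peptide, and some released label may bind other cells. The brightest live cells will therefore probably be those that internalized the most, which reflects access to the medium and endocytic activity. Sorting also discards their positions.

She should expect fluorescence to be highest near the surface, although the steepness is a prediction from the chemistry. Calling the sorted cells an acidic core population would carry a serious risk of reversing the biology. She should assign them provisionally to the outer layers and inspect the sections before paying for sequencing. If those show no clear rim, she should assign no region at all.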